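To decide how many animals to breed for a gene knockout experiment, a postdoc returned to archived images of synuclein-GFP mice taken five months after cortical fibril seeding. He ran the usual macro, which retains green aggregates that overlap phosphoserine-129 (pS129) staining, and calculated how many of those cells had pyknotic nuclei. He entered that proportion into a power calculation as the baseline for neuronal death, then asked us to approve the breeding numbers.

The baseline needs recounting before any breeding starts. The macro discards pS129-negative inclusions, which are uncommon but often occupy dying cells. It also treats every host as a neuron, although long-surviving astrocytes may hold most inclusions this late. He should detect inclusions by GFP brightness and shape against unseeded controls, then annotate pyknosis, pS129 and cell type, staining spare sections for NeuN and GFAP if necessary. Unlabeled cells should remain as their own category. Only the recount can establish how large the error is, and its per-mouse neuronal fractions and variability should feed the new power calculation.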